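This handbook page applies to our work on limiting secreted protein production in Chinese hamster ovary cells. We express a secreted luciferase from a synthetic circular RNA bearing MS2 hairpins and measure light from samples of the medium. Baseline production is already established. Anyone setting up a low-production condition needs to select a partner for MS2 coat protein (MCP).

Start with CNOT7 and DCP1A, which can cut output by over 90% although circles lack tails and caps.

1. Deliver each MCP fusion as capped, tailed mRNA. The circle-decay factor YTHDF2 seems weaker, removing under half on plasmid-derived circles.
2. Divide output, normalized to a hairpin-free reference, by that with Flag-MCP. Choose by this number, because catalysis misleads: inactive CNOT7 represses, while the decapping enzyme DCP2 apparently does not.
3. Confirm repression and hairpin dependence in hamster cells, because the evidence is limited and comes from human lines.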